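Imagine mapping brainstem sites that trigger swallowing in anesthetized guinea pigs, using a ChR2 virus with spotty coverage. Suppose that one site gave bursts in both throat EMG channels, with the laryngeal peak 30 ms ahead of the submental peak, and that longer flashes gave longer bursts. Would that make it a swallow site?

A swallow follows a patterned sequence with the submental peak first. Therefore lag, defined as laryngeal minus submental peak time, should be positive. The sequence also times itself, so duration should stay flat as flashes lengthen.

Here lag is −30 ms and duration rises, so both predictions fail despite activity in both channels. This lookalike is known in urethane-anesthetized mice with reduced, uneven ChR2 in the postinspiratory complex. In guinea pigs it is a possibility to check against the peak order of water swallows. Report these responses separately as ambiguous, and leave them off the swallow map.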